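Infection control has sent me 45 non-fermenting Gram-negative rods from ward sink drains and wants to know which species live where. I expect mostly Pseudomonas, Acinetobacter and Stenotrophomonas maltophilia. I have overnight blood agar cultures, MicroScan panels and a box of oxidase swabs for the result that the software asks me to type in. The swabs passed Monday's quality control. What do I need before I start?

Monday's clear-cut controls tell me little about S. maltophilia, which can read positive with one oxidase product and negative with another. That entry alone can make MicroScan name a different non-fermenter. I'll try two manufacturers' products on the controls and several confirmed S. maltophilia, ideally ten or more, preferring whichever reads them negative while detecting the positive control. The evidence is limited, so my own check matters. Suspect positives get retested with the other product. If the better-verified one reads negative, I'll recalculate using the same wells. If both are positive, the entry stays.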